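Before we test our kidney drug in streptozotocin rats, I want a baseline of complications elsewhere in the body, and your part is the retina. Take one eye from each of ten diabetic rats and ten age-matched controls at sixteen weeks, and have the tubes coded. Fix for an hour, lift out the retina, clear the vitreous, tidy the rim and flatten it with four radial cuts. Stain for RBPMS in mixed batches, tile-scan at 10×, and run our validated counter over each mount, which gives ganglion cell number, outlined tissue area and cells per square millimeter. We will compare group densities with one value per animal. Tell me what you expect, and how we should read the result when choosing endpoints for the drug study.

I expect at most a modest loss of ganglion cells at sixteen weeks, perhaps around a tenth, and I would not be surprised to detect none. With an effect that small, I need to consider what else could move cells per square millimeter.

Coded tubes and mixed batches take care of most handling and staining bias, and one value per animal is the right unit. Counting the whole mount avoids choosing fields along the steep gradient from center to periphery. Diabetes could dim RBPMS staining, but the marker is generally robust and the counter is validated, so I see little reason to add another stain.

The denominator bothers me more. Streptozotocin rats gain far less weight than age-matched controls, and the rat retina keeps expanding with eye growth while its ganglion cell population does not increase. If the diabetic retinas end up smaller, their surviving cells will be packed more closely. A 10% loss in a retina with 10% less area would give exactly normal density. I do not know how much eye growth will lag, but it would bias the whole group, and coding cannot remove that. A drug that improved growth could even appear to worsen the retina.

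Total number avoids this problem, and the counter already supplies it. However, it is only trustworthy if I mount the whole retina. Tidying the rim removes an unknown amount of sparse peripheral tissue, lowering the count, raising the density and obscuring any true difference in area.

Careful cutting will reduce that loss, but I cannot assume it will be equal between groups. If diabetes makes the edge more fragile, those mounts will look denser and contain fewer cells for reasons unrelated to cell death. Which part of the retina can I be sure of measuring in every animal? It is the part around the optic disc, out to the shortest surviving margin.

I will fix that radius while the samples are still coded and use density within it, with the relief cuts excluded from the area, as the primary result. Whole-mount figures will go alongside to show how much coverage differed. Measuring the globes before dissection will help me separate poor growth from lost rim, and if diabetic eyes are smaller, I will treat equal densities as inconclusive.

A convincing deficit in this common region would justify a retinal endpoint, though it would say nothing about the far periphery. I would not choose or reject the endpoint on whole-mount density or totals alone.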